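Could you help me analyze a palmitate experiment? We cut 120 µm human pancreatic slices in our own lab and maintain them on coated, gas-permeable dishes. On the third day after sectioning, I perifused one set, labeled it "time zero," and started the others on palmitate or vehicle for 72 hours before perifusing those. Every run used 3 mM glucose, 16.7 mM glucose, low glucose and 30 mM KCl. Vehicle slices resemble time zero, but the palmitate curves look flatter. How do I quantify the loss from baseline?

A slice's glucose response depends partly on how recently it was cut or shipped. On the day of cutting it tends to be muted despite normal washout, which is why a baseline is best taken after about 24 hours of well-oxygenated culture. Your time zero came three days after sectioning, on gas-permeable dishes in the same lab. It falls beyond that period, so you can use it as it stands.

1. Plot raw insulin against time for each chamber, allowing for the delay through your tubing. Confirm that the opening low-glucose segment is steady and that time-zero and vehicle slices respond to glucose and KCl. Keep weak palmitate responses, since they may be the effect you are looking for.

2. Average the opening low-glucose fractions in each chamber. Divide every fraction by that average to obtain the stimulation index.

3. Calculate the area under the index curve during 16.7 mM glucose, using an identical duration throughout. Calculate the KCl area separately, and average replicate chambers for each condition.

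4. Divide the vehicle and palmitate glucose areas by the time-zero area from the same donor. One minus each ratio is the fractional loss from baseline.

5. Subtract the vehicle loss from the palmitate loss. This separates the treatment effect from any change due to another 72 hours in culture.

6. Return to the absolute values. Raised basal release can flatten an index curve without any fall in stimulated output, so state which appears to have changed, remembering that islet content differs between slices. A preserved KCl response with a weak glucose response points toward impaired glucose sensing.

7. Summarize the paired differences with one value per donor. If you have only one donor so far, describe the result as preliminary and repeat the same schedule with others.

If palmitate consistently falls below vehicle, report reduced glucose responsiveness caused by the exposure under your culture conditions.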